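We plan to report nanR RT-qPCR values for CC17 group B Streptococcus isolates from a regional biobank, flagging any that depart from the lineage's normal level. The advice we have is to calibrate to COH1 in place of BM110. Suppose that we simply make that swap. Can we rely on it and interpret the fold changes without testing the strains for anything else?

You can rely on COH1 as the first choice of calibrator, but interpreting individual isolates still takes a carriage screen. The reason follows from what goes into each value.

In CC17, the restriction-modification system SagCOH1II shuts out plasmids lacking its methylation and increases nanR mRNA by methylating DNA just before the gene. COH1 has it, along with roughly 90% of the lineage. BM110 does without it, which makes that strain both easy to transform and low in nanR.

Write a strain's log2 expression, normalized to gyrA, as y = b + mc + e. Here b is the noncarrier baseline, m is the positive contribution of methylation, c is 1 for an active carrier and 0 otherwise, and e covers everything else about the strain. Calibration subtracts one such expression from another:

log2 fold change = m × (c of isolate − c of reference) + (e of isolate − e of reference).

With BM110 as reference, the first term adds m to about nine isolates in ten. With COH1, it vanishes for those nine, which is why the swap does most of the work. For the remaining isolate it becomes −m. A low reading alone cannot tell you whether you have an ordinary noncarrier or an exceptional carrier, so you need to determine c.

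1. Look for SagCOH1II in every isolate and reference stock by PCR or in assemblies, using COH1 as the known positive.
2. Treat genomic DNA with Cfr13I for 1 h at 37°C, alongside BM110 DNA, which is cleaved. Assign c = 1 to carriers whose DNA is protected.
3. At matched OD600, measure y = Ct(gyrA) − Ct(nanR).
4. Subtract COH1's y, and compare the two carriage groups.

Make the swap, run the screen, and report each fold change beside that isolate's carriage.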